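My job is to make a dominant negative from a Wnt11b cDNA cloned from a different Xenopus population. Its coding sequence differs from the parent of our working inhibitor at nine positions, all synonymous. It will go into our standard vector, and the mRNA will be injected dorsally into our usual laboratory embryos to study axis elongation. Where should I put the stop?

A new source for the gene makes me pause, because a cut that suits one protein may not suit its relative. Human WNT11 cut at the frog position inhibits weakly, probably because the fragment is unstable. Moving the stop back 12 residues improves it, whereas doing so to frog Wnt11b weakens it.

For that to happen, though, there must be two different proteins. Synonymous changes leave every amino acid as it was. Cut at the established position, this clone will encode the very inhibitor we already use, in the same host, so there is no ortholog difference for a truncation series to resolve.

I'll put the stop at the same codon as in our working construct, just after the conserved cysteine, sequence the insert as usual, and proceed with that single design.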